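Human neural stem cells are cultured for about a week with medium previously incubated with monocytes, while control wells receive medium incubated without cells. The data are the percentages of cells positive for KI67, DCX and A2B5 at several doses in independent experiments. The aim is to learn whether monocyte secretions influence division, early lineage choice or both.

Each measured change reflects both the stimulus and the culture's responsiveness for that marker. A zero can therefore come from either. Neurobasal/B27 can mask differentiation while sparing the KI67 decrease, and extensive passaging can abolish the glial increase.

Separating these explanations requires holding the stimulus constant while changing the recipient conditions. Apply one batch to cells below passage 10 in both KnockOut DMEM/F-12/2% B27 and Neurobasal/B27. Fit percent positive ~ conditioning × basal medium × dose + (1 | experiment), where interactions reveal dependence on the base. Because the evidence covers one line, verify responsiveness with a known inducer.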